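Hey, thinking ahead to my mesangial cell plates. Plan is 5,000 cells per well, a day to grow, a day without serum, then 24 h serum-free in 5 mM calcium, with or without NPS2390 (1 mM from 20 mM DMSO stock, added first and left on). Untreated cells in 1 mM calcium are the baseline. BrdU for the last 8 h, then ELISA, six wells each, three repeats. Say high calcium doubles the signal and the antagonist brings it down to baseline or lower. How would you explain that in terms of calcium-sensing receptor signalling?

The receptor explanation needs the antagonist wells to be otherwise healthy, so I'd ask whether a day of that treatment could lower BrdU by itself. Getting 1 mM from a 20 mM stock is a 1:20 dilution, which leaves 5% DMSO, against the usual 0.1% or so. That much for 24 h on serum-starved cells is likely to suppress DNA synthesis and may kill some, and neither comparison group gets any. NPS2390 at 1 mM is also far above usual micromolar doses, so it could precipitate or act off target. Solvent and drug toxicity would both look like blockade, and could easily take you below baseline.

I'd titrate roughly 1 to 10 µM, match DMSO at 0.1% or less in every well, add antagonist in 1 mM calcium, and check viability. Losing the calcium response while basal BrdU and viability hold would support receptor involvement.

As planned, you could say that high calcium increases DNA synthesis, but you couldn't attribute the reversal to the receptor, because the DMSO alone could produce it.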